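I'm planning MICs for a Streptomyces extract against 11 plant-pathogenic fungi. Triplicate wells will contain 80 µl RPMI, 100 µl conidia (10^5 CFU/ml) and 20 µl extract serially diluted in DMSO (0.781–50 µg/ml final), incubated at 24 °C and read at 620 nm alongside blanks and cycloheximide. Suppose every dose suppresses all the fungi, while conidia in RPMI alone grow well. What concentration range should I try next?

Before choosing a range, compare what changes across your wells with what stays fixed. The extract falls 64-fold, from 50 to 0.781 µg/ml, but every well receives 20 µl of DMSO in 200 µl. That is 10% by volume, roughly 1.4 M or 110 mg/ml, and more than 100,000 times the mass of extract at your lowest dose.

Antifungal assays normally keep DMSO at or below 1%. Many filamentous fungi slow down at a few percent, and 10% is enough to strongly inhibit or prevent germination and growth in many species. The solvent is therefore sufficient to explain your result. Good growth in RPMI alone shows that the conidia are viable, while the blanks and cycloheximide cannot separate solvent effects from extract activity.

A very potent extract is possible, since Streptomyces can make strong antifungals. However, if the active compound were roughly a tenth of the extract, it would have to suppress all 11 fungi at about 0.08 µg/ml. A flat response across every dose and species is more readily explained by the DMSO. If you diluted further in the same way, you would probably keep seeing suppression even with no extract left.

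I would repeat 0.781–50 µg/ml with DMSO fixed at 1% or less before moving the range, and would not report these MICs as at or below 0.781 µg/ml. Prepare a 100-fold series in DMSO, from 0.078 to 5 mg/ml, dilute each tenfold in RPMI, and add your usual 20 µl. Include a matched 1% DMSO growth control for every fungus, plus 10% DMSO alone to test the original condition. Go lower only if 0.781 µg/ml still inhibits while the matched control grows well. You may instead find that some fungi need more than 50 µg/ml.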